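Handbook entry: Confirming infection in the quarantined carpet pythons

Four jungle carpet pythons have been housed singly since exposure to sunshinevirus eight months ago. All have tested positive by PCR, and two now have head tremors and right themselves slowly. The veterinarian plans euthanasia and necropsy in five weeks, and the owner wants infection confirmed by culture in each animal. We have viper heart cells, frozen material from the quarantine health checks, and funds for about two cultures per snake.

Give the first culture to each snake's highest-load oral-cloacal swab and the second to its pooled liver and kidney. The tremors make brain tempting, but months into infection it is unlikely to yield virus, even when clearly damaged. Lung is also a poor source.

1. Collect a combined oral-cloacal swab into buffered saline weekly until euthanasia, and freeze a portion. Shedding persists but fluctuates, so one terminal swab could catch a poor day.
2. Retrieve any quarantine swabs. Loads tend to fall after roughly seven months, so the best specimen may already be frozen.
3. Run qPCR on the whole series and choose each snake's strongest swab. This choice matters most, and it is relative, because no load threshold for successful culture is established.
4. Vortex and clarify the fluid, pass it through a 0.45 µm filter, and inoculate cells in medium containing antibacterial and antifungal agents. These precautions control the mouth and cloacal flora.
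5. At necropsy, pool, homogenise and clarify liver and kidney for the second culture. Both often yield virus, so separating them gains little.
6. Send brain and lung for histology, where their lesions are informative. Freeze spare swab fluid and tissue to allow repeats.
7. Passage about weekly, watch for syncytia, and confirm by qPCR of the supernatant. Run samples from uninfected snakes alongside to reveal nonspecific cell damage or cross-contamination.
8. If both cultures fail, try another high-load swab, since negative tissue cultures do not exclude infection.

Report a swab isolate as evidence of infectious shedding. It does not show that virus is present in the brain lesions. This order of preference rests on limited evidence from persistently infected carpet pythons and viper heart cells, so record which specimens succeed here.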